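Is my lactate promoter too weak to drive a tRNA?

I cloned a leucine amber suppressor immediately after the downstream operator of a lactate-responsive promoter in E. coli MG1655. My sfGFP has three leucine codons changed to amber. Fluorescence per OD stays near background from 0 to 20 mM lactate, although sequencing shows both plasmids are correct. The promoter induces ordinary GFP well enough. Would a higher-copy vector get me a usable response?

I would repair the tRNA's 5′ end before changing vectors. Your downstream operator gets copied into RNA. A GFP message can tolerate that, but a tRNA needs a properly formed end, and this extension can wipe out its function. You cannot count on RNase P to deal with it, and additional plasmid copies would carry the same defect.

Don't delete the operator, because you need it for repression. Follow it with a self-cleaving hammerhead whose 5′ arm base-pairs with the start of your suppressor. Attach the mature tRNA directly, with no restriction site or linker, so the cut lands just before its first base. Keep a processable trailer and terminator after it.

Next, measure fluorescence per OD for both designs, plus and minus lactate. Add a constitutively expressed suppressor to prove that your three-stop reporter can work, and a cleavage-dead hammerhead to check that any recovery comes from cutting. Expect activity to return, though switching may be modest if only the tRNA is regulated.

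Experience with this fix is limited, so let those controls decide. A natural tRNA leader might also work, but that idea remains untested.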